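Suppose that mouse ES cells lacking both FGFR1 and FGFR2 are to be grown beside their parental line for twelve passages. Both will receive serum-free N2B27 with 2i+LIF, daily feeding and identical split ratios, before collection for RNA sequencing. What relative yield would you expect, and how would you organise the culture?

Model answer: Equal treatment assumes that deleting a pathway's upstream component costs nothing once a downstream step is inhibited. But inhibition may be incomplete and pathways branch, so equal growth doesn't follow, and any difference accumulates with passaging.

Cells lacking the ligand FGF4 can proliferate severely more slowly during prolonged serum-free culture in 2i+LIF, for reasons still unknown. A low yield from the receptor mutant is therefore a reasonable suspicion, though unestablished. Identical splits could progressively dilute it away.

I would plot cumulative doublings over all twelve passages, with and without serum, and set splits from counts. A deficit that serum relieves would justify adopting the practice for Fgf4-null cells. Those are maintained in 2i+LIF plus 10% fetal bovine serum, with the serum withdrawn at least one day before experiments so that it doesn't obscure the cells' own signals.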